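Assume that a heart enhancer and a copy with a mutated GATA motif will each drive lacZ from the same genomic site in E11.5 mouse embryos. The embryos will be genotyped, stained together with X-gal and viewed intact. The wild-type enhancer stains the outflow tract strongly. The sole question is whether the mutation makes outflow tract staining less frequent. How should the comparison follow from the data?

Enhancer activity produces β-galactosidase, which deposits blue product locally, so each embryo supplies a yes or no for the outflow tract. Liver activity, which some heart annotations omit, would matter if we claimed heart specificity or an inactive liver. Our question concerns only the outflow tract, so liver stain changes neither count.

For each construct, p = embryos with outflow tract stain / transgenic embryos scored. The loss is p(wild type) − p(mutant). Score the whole mounts as usual, blind to construct, and compare the counts with Fisher's exact test.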